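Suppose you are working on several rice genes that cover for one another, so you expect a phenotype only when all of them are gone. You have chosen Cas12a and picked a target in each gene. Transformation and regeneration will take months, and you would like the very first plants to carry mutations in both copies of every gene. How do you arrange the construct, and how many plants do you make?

Give the guides a strong Pol II promoter of their own, and put a hammerhead ribozyme before every crRNA and an HDV ribozyme after it. Join those units in tandem by Golden Gate, place them behind maize ubiquitin, and drive the nuclease from a separate strong Pol II promoter. With about four targets, this can make nearly every line biallelic throughout.

You may wonder why we bother, when Cas12a cuts up its own arrays. In stably transformed rice, that turns out not to be enough. A compact array with ribozymes only at its ends can leave most plants incomplete, even with a strong promoter to itself. Individual ribozymes also fall short when the guides share the nuclease's transcript. You need both features, and we do not yet know why.

Avoid running a long guide transcript from one U6 promoter. If you are short of space, encode the nuclease and array on a single transcript, finish with an extra direct repeat, and accept that perhaps half your plants or fewer will carry even one edit in every gene.

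Now, this advice rests on few guide sets in callus grown at 32 °C, and other labs' results are mixed. Test it yourself, especially in another species or a cooler incubator. Hold the spacers constant and raise at least 30 independent lines per design, because three lines will reveal only a disaster.

Call each site wild type, monoallelic, biallelic or chimeric, and back up your restriction digests with amplicon sequencing. Rank the designs by the fraction of lines biallelic at every site, which we call f. For a 95% chance of at least one such plant, grow ln(0.05)/ln(1-f) lines, rounding up.

Finally, expect less as you add targets. With a dozen or more, you may recover no complete plant. When one site resists editing, question the guide before blaming its distance from the promoter.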